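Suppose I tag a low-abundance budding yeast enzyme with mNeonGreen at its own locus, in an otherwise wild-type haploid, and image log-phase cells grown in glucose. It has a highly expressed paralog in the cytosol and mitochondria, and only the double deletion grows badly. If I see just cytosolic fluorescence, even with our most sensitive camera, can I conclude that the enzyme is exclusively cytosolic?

Best answer: Your conclusion would rest on an absence, observed in a single genetic background, where a more abundant protein does the same job in the very place you want to exclude. What a faint protein shows under the microscope can depend on whether that counterpart is there. One of its compartments may look empty until the counterpart is removed, and collecting more light need not help. The mechanism is unknown.

This is known from a single pair of plant proteins, so I can't promise that yeast behaves alike. Still, your paralog occupies an extra compartment, and the deletion phenotypes suggest that the two cover for each other. The likely error is a list that is too short, with mitochondria left off. You could report only that fluorescence is detectably cytosolic in wild type.

To go further, test whether the enzyme becomes visible in mitochondria once the paralog is gone. Delete the paralog in your tagged strain, verify the deletion, and image both strains together with identical settings. Add a wild-type strain expressing the fusion from a strong promoter, and use the tagged paralog as your mitochondrial positive control. Judge overlap with a marker in single optical sections. If both the deletion and overexpression reveal mitochondrial signal, report targeting there under those conditions, without inferring how much resides there in wild type.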